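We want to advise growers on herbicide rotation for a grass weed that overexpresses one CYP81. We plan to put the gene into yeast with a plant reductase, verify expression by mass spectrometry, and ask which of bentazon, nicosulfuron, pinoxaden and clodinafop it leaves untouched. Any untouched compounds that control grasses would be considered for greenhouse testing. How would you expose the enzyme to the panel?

Your useful results will be the negatives, collected across chemically different compounds. That is demanding, because no product appears either when an enzyme rejects a compound or when the procedure is poorly suited to it. Finding the protein doesn't distinguish these, and neither does success with a neighbor on the panel.

With yeast-expressed P450s, living cultures report bentazon oxidation well but can overlook nicosulfuron, most likely for lack of uptake. Microsomes detect nicosulfuron oxidation, yet with some wheat CYP81s they overlook pinoxaden and clodinafop, and the reason isn't established. Your weed enzyme may behave similarly. Either procedure alone could thus make a herbicide seem to escape an enzyme that attacks it.

I would work in two stages. Start with microsomes, particularly for nicosulfuron, using 250 µg protein, 200 µM herbicide and 1 mM NADPH in 100 µL. Incubate at 28 °C for 20 minutes, and up to 120 for faint activity, with empty-vector and NADPH-free controls. Each herbicide needs an enzyme known to oxidize it in the format used. Maize CYP81A9 serves for nicosulfuron.

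Then take every blank for which microsomes remain unvalidated into whole cells. Feed induced cultures for 24 hours, and compare their supernatants by LC–MS with those of empty-vector yeast, before listing any compound as untouched.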